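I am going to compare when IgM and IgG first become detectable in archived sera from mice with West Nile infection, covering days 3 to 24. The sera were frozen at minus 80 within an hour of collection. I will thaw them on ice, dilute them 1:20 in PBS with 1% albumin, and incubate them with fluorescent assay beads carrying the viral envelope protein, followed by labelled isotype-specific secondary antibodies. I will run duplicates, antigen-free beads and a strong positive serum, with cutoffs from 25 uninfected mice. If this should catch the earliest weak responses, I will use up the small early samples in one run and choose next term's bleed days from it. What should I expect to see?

Prompt freezing at minus 80 preserves antibodies, but it also preserves complement, and thawing on ice keeps it active. A 1:20 dilution still leaves 5% serum in the well. Plain PBS lacks the calcium and magnesium that the cascade needs, but the serum itself supplies roughly 0.1 millimolar calcium and some magnesium, and C1q can bind clustered antibody without either. A single bound IgM can start the cascade, and each enzyme complex then deposits many C3 fragments nearby. Even modest activity could therefore coat the beads and obstruct the secondary antibodies, though evidence for this effect is mixed across laboratories.

The controls would probably miss this. Antigen-free beads and uninfected sera form few immune complexes, so they would look clean, while a strong positive could lose much of its signal and still pass. Duplicates would agree. A weak early sample, however, could slip below the cutoff, and because the isotypes fix complement differently, their onsets need not shift equally.

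Competition from IgG for envelope sites matters less, since early antibody is too scarce to fill the beads. It could depress late IgM readings without moving first detection. Slight cross-reaction of the IgG secondary with IgM is also unlikely to decide the result, because with ordinary cross-adsorbed reagents a small fraction of a weak signal should stay within background.

The likely picture is IgM appearing around days 4 to 7 and IgG a few days later, with a substantial risk that untreated sera make either onset look late. Masking is plausible enough to act on, though its size is uncertain, and the early samples should not be spent yet. Heat the sera at 56 degrees for 30 minutes, including the 25 cutoff sera, under the containment appropriate to potentially infectious material. Before committing the scarce ones, compare heated and unheated portions of a plentiful positive, diluted to near cutoff in similarly stored uninfected serum, to confirm that heating preserves or improves both signals. Next term's bleed days should come from the run that follows.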